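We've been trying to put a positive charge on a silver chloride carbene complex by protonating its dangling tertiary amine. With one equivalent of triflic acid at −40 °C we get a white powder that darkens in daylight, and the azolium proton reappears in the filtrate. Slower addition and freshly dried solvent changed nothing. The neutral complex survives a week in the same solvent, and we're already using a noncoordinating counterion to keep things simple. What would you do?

I would install a permanent charge by quaternizing the amine before metalation. Your acid is cleaving the silver-carbene bond, giving azolium and a powder that is almost certainly AgCl. The carbene is far more basic than the amine, and silver holds it loosely, so even the desired ammonium salt can destroy itself. A noncoordinating anion cannot prevent that.

1. Methylate the amine on the azolium precursor with about 1.1 equivalents of methyl iodide or triflate, both of which need careful handling in the hood. Exchange the anions thoroughly to chloride, especially after using iodide.
2. Stir with 0.5 to 0.6 equivalents of Ag₂O in acetonitrile, in the dark at room temperature, adding methanol if solubility requires it. Follow the loss of the azolium proton, then filter through Celite. Check the product by mass spectrometry and elemental analysis, since bis(carbene) salts can also form.
3. If you need the NH specifically, transfer the carbene to gold with one equivalent of chloro(dimethyl sulfide)gold(I), filter off the AgCl, and then protonate. Gold carbenes generally tolerate this well.

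If it must be both silver and protonated, try one NMR experiment with an equivalent of lutidinium triflate at −40 °C or below. If azolium appears even then, or on warming, stop screening acids and treat the salt as something to study cold in solution at best.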